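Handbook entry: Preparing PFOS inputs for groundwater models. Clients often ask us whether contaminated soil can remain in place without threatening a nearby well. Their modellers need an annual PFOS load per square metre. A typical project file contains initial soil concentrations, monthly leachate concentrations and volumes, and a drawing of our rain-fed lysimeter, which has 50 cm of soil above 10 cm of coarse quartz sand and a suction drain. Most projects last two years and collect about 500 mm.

The usual calculation divides collected PFOS mass by area and time. It can make a threatened well look safe, because drained sand stores PFOS at air-water interfaces before it reaches the collector. Establish what left the soil before supplying a load.

1. Estimate the bed's water content θ from its retention curve, flow rate and outlet condition. This matters because nearly saturated sand, including sand in a capillary fringe, retains much less.
2. Calculate interfacial area, which sets storage capacity, as A = (ρg/γ)∫h dθ. Integrate suction head h from θ to saturation, using water density ρ, gravity g and surface tension γ. Coarse sand at θ near 0.07 gives roughly 43 cm⁻¹.
3. Calculate breakthrough drainage, D = L(θ + KA), for thickness L. Use an interfacial partition coefficient K of 0.15 cm below about 1 mg/L. Repeat with 0.03 and 0.6 cm, since the supporting evidence is limited.
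4. Compare D with collected drainage. **This decides whether the leachate can be used alone.** At about 65 mm per centimetre, our bed needs 650 mm, more than a whole project supplies. Accept the simple calculation only when D is below roughly a tenth of the total.
5. Extract the entire bed with its pore water, because the missing release is stored there. For initially clean sand, mean load equals (leachate mass + bed mass)/(area × years). Check the balance against the soil inventory. If the bed was discarded, model its retention and label the collected load a lower bound.
6. Review the packing record. Saturated packing can let a small early peak through, and its decline does not show that the source is exhausted.
7. For repeat runs, pack unsaturated soil on fine stainless mesh over a perforated plate to remove the reservoir. This arrangement still needs validation, so compare PFOS with a conservative tracer at realistic unsaturated flow. High-volume rinses can conceal the delay.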